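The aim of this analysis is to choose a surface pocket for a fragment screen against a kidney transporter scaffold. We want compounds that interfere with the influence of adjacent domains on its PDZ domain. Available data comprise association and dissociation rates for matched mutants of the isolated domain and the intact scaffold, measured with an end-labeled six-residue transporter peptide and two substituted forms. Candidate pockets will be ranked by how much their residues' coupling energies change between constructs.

A ranking made straight from these data could direct the screen at a pocket that matters only when the labeled hexapeptide is bound. Large couplings far from the binding site can be lost with a longer ligand, narrowing the gap between constructs. This can happen despite unchanged affinity and agreement between substituted positions. Pocket selection will therefore wait for a second ligand length.

**Measurements.** We will extend the peptide to fifteen residues of native transporter sequence. Both constructs will be tested with the same protein and ligand mutations, covering every residue used to nominate a pocket and several with negligible coupling.

**Kinetics.** Phase counts will be compared across conditions, because extension may turn biphasic binding into a single phase. Dissociation constants will be calculated as koff/kon within one conformation, and the assignments will be reported.

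**Couplings.** We define coupling as RT ln[(Kp × Kl)/(Kw × Kpl)]. The numerator holds the constants for the protein-only and ligand-only mutants, and the denominator holds those for the wild-type pair and double mutant. Under this convention, weakening beyond additivity is negative.

**Contrasts.** The isolated value will be subtracted from the intact value for each residue and ligand, with propagated errors. Several cycles will be repeated in full. Contrasts smaller than about 0.2–0.3 kcal/mol will earn no credit, and noisier replicates will raise that threshold.

**Decision.** A pocket will advance only if its contrasts persist at both lengths. Those confined to one peptide will be recorded as features of that complex. If the extended peptide cannot be measured, conclusions will specify the six-residue labeled ligand and assign no residue-level rewiring.

**Limits.** Extension also displaces the dye, so discordant sites will be examined by competition with unlabeled peptides of both lengths. Neither map is presumed correct. Little is known about how length effects vary among domains, and we assume no size or direction in advance.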